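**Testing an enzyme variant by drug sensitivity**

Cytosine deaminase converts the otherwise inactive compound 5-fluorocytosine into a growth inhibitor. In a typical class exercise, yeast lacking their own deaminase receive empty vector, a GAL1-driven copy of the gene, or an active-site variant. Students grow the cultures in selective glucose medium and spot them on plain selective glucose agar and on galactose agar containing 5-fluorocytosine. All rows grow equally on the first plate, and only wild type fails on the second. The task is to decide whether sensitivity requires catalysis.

Before accepting a glucose plate as a loading control, ask whether the enzyme could do harm there. Potent enzymes that attack the cell's own components can inhibit growth through promoter leak alone. Their mutants may also retain enough activity to stop growth upon induction, leaving glucose as the informative comparison.

Here, the harmful reaction needs a substrate that is absent from both the precultures and the glucose agar. Any leaked deaminase has no drug to convert, so that plate is a valid control. The variant's growth on the drug plate also shows that induction has not erased the contrast.

Follow the conventional procedure. Bring cultures to an OD600 of 1.0, spot 4 µL of each fivefold dilution, and incubate for three to five days at 30°C. Verify even loading on glucose, then count the steps lost relative to vector on the drug plate. Losing k steps indicates about a 5^k-fold reduction. Include drug-free galactose to exclude an effect of overexpression alone, and confirm that the variant protein accumulates. Sensitivity confined to wild type then supports a requirement for catalysis.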